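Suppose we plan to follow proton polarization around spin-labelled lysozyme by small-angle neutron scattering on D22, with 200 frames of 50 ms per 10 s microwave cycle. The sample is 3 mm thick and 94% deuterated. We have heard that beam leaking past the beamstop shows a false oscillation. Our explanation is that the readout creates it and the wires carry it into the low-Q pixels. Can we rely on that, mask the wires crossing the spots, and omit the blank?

The explanation is plausible, but too uncertain to replace a blank. This crossed-wire detector system does modulate leaked spots by nearly one part in a thousand. The oscillation is locked to the framing, so it survives summing cycles and subtracting the cycle mean. The readout is its probable source, and spread along the wires is the likely reason for a time-dependent background that can rival the low-Q signal. However, uneven polarization could contribute, so masking may leave some background behind.

1. Minimize leakage, and never normalize by an unchecked spot, which would write its oscillation into all the data. For this sample, expect ΔT/T ≈ 0.1ΔP, where ΔP is the bulk polarization change from NMR. Spots can vary tens of times more.

2. Measure a blank with the same microwave cycle, trigger, frames, geometry and beamstop, and comparable statistics. Dilute protein works but removes some signal. Matched solvent should avoid that loss, but check that it reproduces the spot modulation.

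3. Put both data sets on a common scale and calculate Z(Q,k) = I(Q,k) − ⟨I(Q)⟩, where k is the frame number and the brackets denote the cycle mean.

4. Sum over the M = 200 frames to obtain C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M).

5. Map the phase, atan2(S,C), across bright pixels, where the artefact steps regularly between rows. Compare radial averages from strips crossing and avoiding the spots.

6. Subtract the blank's C and S from the sample's at each Q. This assumes a stable detector.

This correction is workable, though not shown to beat fitting the signal plus a background varying in Q and time, with ΔP constrained by NMR. When cross-checking the two, hold the Fourier smoothing and ΔP fixed.

Use the strips to locate the artefact, and keep the cycled blank in the schedule.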